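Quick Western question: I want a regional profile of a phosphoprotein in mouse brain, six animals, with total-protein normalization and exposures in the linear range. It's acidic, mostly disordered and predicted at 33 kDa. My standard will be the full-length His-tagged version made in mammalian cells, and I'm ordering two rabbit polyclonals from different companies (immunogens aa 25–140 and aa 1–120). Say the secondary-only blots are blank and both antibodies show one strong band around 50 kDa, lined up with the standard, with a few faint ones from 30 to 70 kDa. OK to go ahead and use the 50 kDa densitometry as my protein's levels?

A predicted 33 kDa protein running at 50 kDa is not alarming when it is acidic, disordered and phosphorylated, since such proteins often bind SDS poorly and migrate slowly. Your mammalian standard supports that explanation, and a His tag adds little mass. Mouse IgG heavy chain from residual blood also runs there, but blank secondary-only blots rule out its detection by the secondary. Linear exposures and total-protein normalization take care of quantification.

Suppose the profile is beautifully consistent across all six animals. Could it still belong to another protein? The standard shows that the antibodies recognize your target when it is supplied, and where that form migrates. It does not show that brain contains enough of it to produce the strong band. The 50 kDa region is crowded with abundant brain proteins, including tubulins and GFAP, so weak cross-reactivity could outshine a scarce target.

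Doesn't agreement between two antibodies settle it? It would carry more weight if they recognized separate regions, but these immunogens share residues 25–120, which is most of each. Both polyclonals could favor the same linear epitopes and bind the same unrelated protein, whichever company made them. Meanwhile, the brain form of your protein may be modified or cleaved differently from the standard and be one of the faint bands.

Would peptide blocking help? It would remove cross-reactive binding by those same antibodies too, so it cannot distinguish the possibilities. More animals would only make a mistaken profile more precise. The band may well be right, but its identity rests on evidence that a shared cross-reaction could also produce, and the whole result depends on it.

Before using the densitometry, run knockout brain lysate beside matched wild-type lysate with both antibodies, choosing a knockout that removes the immunogen region and a brain region where the band is strong. If the 50 kDa band disappears, go ahead as planned. If it persists, even partly, do not report it as your protein, and quantify only a band that vanishes in the knockout, changing antibody if none does.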